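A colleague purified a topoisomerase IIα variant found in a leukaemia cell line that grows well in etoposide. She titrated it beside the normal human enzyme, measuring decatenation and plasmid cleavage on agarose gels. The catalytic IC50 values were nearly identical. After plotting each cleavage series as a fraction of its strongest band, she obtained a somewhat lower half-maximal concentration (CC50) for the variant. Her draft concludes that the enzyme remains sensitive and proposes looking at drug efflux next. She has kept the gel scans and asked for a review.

Return to the scans and compare how much DNA each enzyme breaks at saturating drug before dismissing the substitution. Dividing by the strongest band makes every curve equally tall. A variant whose cleavage has collapsed can reach half of its tiny maximum at a low concentration, and etoposide may still inhibit its catalysis normally. For now, the draft should say that potency is retained and the classification is undetermined.

1. Confirm that enzyme and DNA concentrations were matched and that both titrations reached saturation. Check drug-free activity, since a poorly active preparation could imitate resistance.

2. Quantify linear plasmid, the product of double-stranded breaks, as a percentage of input DNA. Quantify nicked plasmid separately if the drug also induces it. Keep these absolute percentages throughout, because this is the step that restores the missing information.

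3. Fit cleavage = baseline + A × c^h / (CC50^h + c^h). Here c is etoposide concentration, h is the Hill slope, and A is net maximal cleavage. Use each enzyme's own drug-free baseline, which could otherwise account for much of a weak signal.

4. Calculate A(variant)/A(wild type), with uncertainty from replicates. If A is small, distrust the lower CC50, because a nearly flat curve barely defines a midpoint.

5. Call the variant sensitive only if plateau and potency are both preserved. A markedly lower plateau or higher CC50 supports biochemical resistance. Treat a fall to about a fifth or less as a poor response and smaller losses as partial, noting that no cutoff has been validated.

6. Where possible, test the substitution in otherwise identical cells. Sensitive topoisomerase IIβ could mask its effect.

The ambiguity of CC50 holds for any enzyme, but evidence for this behaviour comes from a few bacterial variants, and its frequency in human enzymes is uncertain. Her own scans can show whether it occurs here.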